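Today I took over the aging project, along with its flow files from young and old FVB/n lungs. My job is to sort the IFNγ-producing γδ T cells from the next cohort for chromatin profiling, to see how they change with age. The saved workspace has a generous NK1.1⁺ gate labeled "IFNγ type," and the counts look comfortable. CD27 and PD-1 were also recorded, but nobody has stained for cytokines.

Counts like these can arise because Vγ6⁺ cells, the largest lung γδ subset, carry NK1.1 in FVB/n despite being CD27⁻ and IL-17-biased. The label assumes the C57BL/6J pattern, in which NK1.1 accompanies CD27⁺, IFNγ-biased cells. My comfortable numbers are therefore probably mostly the wrong cells.

I'll redraw the sort to take every CD27⁺ γδ T cell, including the NK1.1-negative ones, and plan for fewer cells. This reversal isn't widely tested, so I'll replot the old files as NK1.1 versus CD27, then verify IFNγ and IL-17A in stimulated pilot fractions.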